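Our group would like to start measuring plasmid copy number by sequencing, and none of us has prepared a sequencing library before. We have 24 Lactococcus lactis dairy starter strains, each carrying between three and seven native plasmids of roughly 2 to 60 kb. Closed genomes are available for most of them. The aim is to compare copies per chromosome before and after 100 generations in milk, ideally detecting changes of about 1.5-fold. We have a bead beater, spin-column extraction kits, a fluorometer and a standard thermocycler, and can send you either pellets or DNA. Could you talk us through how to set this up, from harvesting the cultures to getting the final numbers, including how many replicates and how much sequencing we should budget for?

I'd evolve three independent cultures per strain and sequence each at both timepoints, giving 144 libraries. Budget 50 to 100x chromosomal coverage, roughly 300 Mb each, with paired 150-base reads. Pilot two strains first, including duplicate extractions, to confirm that 1.5-fold changes exceed the noise.

Grow frozen ancestors and evolved cultures side by side, harvesting at the same growth phase. Clear the milk with trisodium citrate, then wash and freeze the pellets.

Send us pellets and request total DNA extraction with bead beating and PCR-free libraries, in one batch, since amplification can undercount plasmids that are AT-richer than the chromosome. This bias doesn't always appear, so check your pilot by plotting chromosomal depth against GC content. If extracting yourselves, avoid plasmid minipreps, which distort the ratios.

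Divide each plasmid's median depth by the chromosome's, masking shared sequences and insertion elements, then compare log ratios across replicates, using the identically prepared ancestor as your baseline. Close the remaining genomes first, and confirm key changes by qPCR.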